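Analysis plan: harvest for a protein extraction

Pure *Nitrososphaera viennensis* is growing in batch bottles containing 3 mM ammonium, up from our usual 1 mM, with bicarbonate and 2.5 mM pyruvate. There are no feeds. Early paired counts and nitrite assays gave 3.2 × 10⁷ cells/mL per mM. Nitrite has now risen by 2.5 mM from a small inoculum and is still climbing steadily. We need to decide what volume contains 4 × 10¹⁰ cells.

We will estimate density from nitrite. That conversion overstates biomass when pyruvate, which scavenges peroxide, runs short, because division can stop while oxidation continues. The working requirement is 1 mol of pyruvate per 2 mol of ammonium. These bottles need 1.5 mM and received 2.5 mM, so the early calibration applies.

Density is 2.5 × 3.2 × 10⁷, or 8 × 10⁷ cells/mL, and 500 mL therefore contains the required cells. We will collect that volume, plus our usual allowance for recovery losses.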